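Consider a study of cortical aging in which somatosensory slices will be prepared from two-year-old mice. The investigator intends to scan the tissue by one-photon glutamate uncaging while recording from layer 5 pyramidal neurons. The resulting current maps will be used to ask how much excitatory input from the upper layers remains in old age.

Uncaged glutamate excites parvalbumin interneurons as well as excitatory cells. In young adult somatosensory slices, standard maps consequently miss around one third of the upper-layer input detected with those interneurons silenced. Old tissue needs its own check. Silence them briefly with halorhodopsin, verifying that illumination at least halves fast inhibitory currents and spares opsin-negative slices. Compare maps and cell-attached presynaptic spikes across interleaved light and dark trials. Added signal need not mean added connections. Use standard maps alone if neither measure increases beyond repeat-trial variation; otherwise, retain silencing and publish both maps by layer.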